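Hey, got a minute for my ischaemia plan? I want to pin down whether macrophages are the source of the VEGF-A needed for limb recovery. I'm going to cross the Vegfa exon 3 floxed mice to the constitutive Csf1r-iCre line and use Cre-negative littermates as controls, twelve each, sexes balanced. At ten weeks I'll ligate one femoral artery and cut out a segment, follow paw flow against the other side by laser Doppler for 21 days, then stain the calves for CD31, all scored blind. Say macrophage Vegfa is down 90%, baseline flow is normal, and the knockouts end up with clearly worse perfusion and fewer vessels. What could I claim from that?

You could claim that VEGF-A from cells that have expressed Csf1r, or their descendants, is needed for normal recovery. You couldn't pin it on macrophages.

The trouble is the driver. Constitutive Csf1r-iCre deletes broadly across blood lineages, including monocytes, neutrophils, dendritic cells and many lymphocytes. Would those other cells matter here? Neutrophils certainly could, because they flood ischaemic muscle in the first few days and release VEGF-A just as repair is starting. Losing their supply would push perfusion and vessel counts in the same direction as losing the macrophage supply. Your 90% reduction confirms that you hit macrophages, but says nothing about what else you hit, and Cre-negative littermates keep VEGF-A in all these populations.

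I'd measure deletion in sorted neutrophils, monocytes, macrophages and lymphocytes from the injured limb. Then I'd repeat the key comparison with a more selective driver, such as Cx3cr1-CreER, dosing both groups with tamoxifen through recovery to cover recruited monocytes and confirming that neutrophils are spared. If the defect persists, you can credit the monocyte and macrophage lineage.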